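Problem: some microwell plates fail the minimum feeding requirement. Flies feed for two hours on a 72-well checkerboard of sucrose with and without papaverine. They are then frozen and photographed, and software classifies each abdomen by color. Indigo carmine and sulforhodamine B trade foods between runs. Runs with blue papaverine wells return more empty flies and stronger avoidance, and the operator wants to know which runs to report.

**Likely cause:** Papaverine reduces the visibility of indigo carmine over time, which affects a camera as well as a human scorer. Flies that ate only blue papaverine food may be classified as empty, and mixed feeders as red. True avoidance may also contribute, but these counts cannot separate the two.

**Remedy:** Stop trading dyes. Load all papaverine wells with sulforhodamine B at 0.5 mg/mL and all plain wells with indigo carmine at 0.25 mg/mL. Alternate well positions, and measure dye preference on separate checkerboards containing only red and blue sucrose.

**Existing runs:** Report only those with red papaverine. Require at least 50% colored flies, and compute (red − blue)/(red + blue + purple), where negative means avoidance. Pooling both arrangements retains half the bias, and reclassifying empty flies misses the mixed feeders scored as red.

**Check:** The fading has not been quantified, so no software correction is available. Photograph fly-free wells of each dye with and without your highest dose, when fresh and after the full storage and feeding period.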